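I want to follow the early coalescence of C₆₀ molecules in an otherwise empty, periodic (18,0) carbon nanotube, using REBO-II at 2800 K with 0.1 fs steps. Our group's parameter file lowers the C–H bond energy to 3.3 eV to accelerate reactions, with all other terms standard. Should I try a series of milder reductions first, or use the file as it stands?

Many would worry about the host tube, but you are below 3000 K, beyond which it becomes unstable. More striking is the large acceleration adopted without an intermediate trial. Such shortcuts often backfire by removing something that the finished structure needs.

With hydrocarbon guests, that something is hydrogen. A bond of about 3.8 eV, set by an attractive exponent of 1.54 Å⁻¹, permits fusion while keeping ribbon edges capped. A 3.3 eV bond tends to leave bare edges that curl shut.

For this to happen, however, there must be C–H bonds to weaken. Fullerenes are pure carbon, and your periodic tube has no hydrogen-capped ends. The edited term never contributes a force, so every member of the series would simulate identical physics. Use the file as it stands.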